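In a low-anthocyanin Touriga Franca red wine aged a year in new, medium-toast French oak, total anthocyanins (free grape pigments) measured by the Somers–Evans assay vary about ten times more between barrels than total phenols or color intensity. Their coefficient of variation (CV, standard deviation divided by mean) is roughly 30–50%, even among barrels from one maker. The usual three or four barrels suffice for total phenols, color intensity, alcohol or total acidity, but estimating mean anthocyanins to ±15% with this assay can take dozens.

The assay subtracts scaled sulfite-resistant color from total pigment color in acid. When about half the pigment is polymerized, the remainder is small, which may explain the spread by magnifying modest differences in either reading. Those differences could be real, possibly from uneven oxygen entry, or could come from sample handling. Repeat assays of one sample vary by about 15%. That is well below the spread between barrels, so extra repeats cannot replace barrels.

In other barrel-aged reds, liquid chromatography (HPLC) and pH-differential assays can give anthocyanin CVs of only 3–10%. The reason for this gap is unknown, so pilot one before adding barrels or abandoning anthocyanins.

Whether the large spread extends to other aged reds, used barrels, other toasts or micro-oxygenated tanks isn't established, so check there too before relying on Somers–Evans.

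Draw two separate samples from each of five or six matched barrels near final age. Run Somers–Evans in triplicate, assaying each barrel's two draws on different days. Run HPLC or the pH-differential assay on the same samples, then calculate rough between-barrel CVs.

1. If Somers–Evans gives about 10% or less, keep it. About five barrels give ±15%.
2. If it is higher and draws from one barrel differ as much as barrels do, fix sample handling and day-to-day assay consistency, then repeat.
3. If draws agree and only Somers–Evans varies widely, try the other assay first.
4. If draws agree and both assays vary widely, plan for more barrels.

Size the trial for the most variable essential measure. For a 95% confidence interval of ±d percent, solve n = (t × CV/d)², with CV in percent and Student's t at n − 1 degrees of freedom. At a CV of 40%, ±15% needs about 30 barrels. To detect a d percent difference between two treatments with 80% power at 5% significance, use roughly 2 × (2.8 × CV/d)² barrels each.

If that is unaffordable, accept wider intervals, or make color intensity the main outcome if it answers your question.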